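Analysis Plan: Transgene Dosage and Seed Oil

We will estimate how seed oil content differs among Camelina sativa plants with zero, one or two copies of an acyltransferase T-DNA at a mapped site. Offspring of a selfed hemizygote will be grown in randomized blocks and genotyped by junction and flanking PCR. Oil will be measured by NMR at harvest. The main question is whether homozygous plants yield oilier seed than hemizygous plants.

Conventional scoring assigns one copy to every two-band plant, which could merge the groups we intend to compare. At one Camelina site, homozygotes yield a wild-type-sized product from a related locus, although the same primers read on target in hemizygotes. We will therefore settle dosage before analyzing oil.

Gel calls will be accepted if about a third of at least 12 carriers lack the flanking band. Otherwise, each two-band plant will have both products sequenced, alongside a wild-type flanking product. Flanking reads will be compared with the junction's genomic segment at copy-distinguishing positions. Matches will support one copy, while consistent mismatches with a matching wild type will flag probable homozygotes.

Off-target reads will trigger retyping with primers that span a wider interval and carry more 3' mismatches to the homeologs. Carriers losing the band will be assigned two copies, provided wild-type and on-target plants retain it. Oil will then be modeled on genotype and block.

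If all carriers read on target, we will regard the insertion as possibly abnormal and run the comparison with another event.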